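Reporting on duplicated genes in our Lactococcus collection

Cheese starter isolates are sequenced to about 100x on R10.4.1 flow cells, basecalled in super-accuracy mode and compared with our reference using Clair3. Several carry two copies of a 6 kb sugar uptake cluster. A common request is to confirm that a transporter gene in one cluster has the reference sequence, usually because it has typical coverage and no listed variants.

1. Locate both copies by reference self-alignment (`nucmer --maxmatch --nosimplify`, then `show-coords -rTH -I 60`), ignoring self-hits. This shows where unique sequence starts.
2. Count called and uncalled differences in 100 bp windows. Repeats usually behave well, but unusually variable ones can swap reads, hiding SNPs without disturbing coverage.
3. Read the allele fractions in each cluster. Swapping creates mixtures above single-copy noise, which Clair3 may leave unreported.
4. Repeat the calling with Medaka and the appropriate basecaller model, since most alternatives share Clair3's weakness. Support for this choice is narrow, so verify the result in step 5.
5. Derive each cluster's consensus from a spanning assembly or from reads running well into unique flanks, and record their number. This step matters most because the flanks establish where a read originated. Mixtures that survive suggest extra copies or a mixed culture.
6. Certify identity only when that consensus cleanly matches. Otherwise enter "no variants called; sequence unresolved in a variant-dense repeat", so that nobody mistakes silence for confirmation.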